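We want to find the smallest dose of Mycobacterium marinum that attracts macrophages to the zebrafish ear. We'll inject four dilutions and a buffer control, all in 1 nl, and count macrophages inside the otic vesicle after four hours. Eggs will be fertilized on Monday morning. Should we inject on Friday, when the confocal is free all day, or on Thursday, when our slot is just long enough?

Injection damage attracts cells too, but your equal-volume buffer control accounts for that. What matters more is that your readout requires cells to enter a structure that is still developing. If access changes with age, the same attraction yields different counts on different days.

Friday's larvae will be at 4 dpf, when macrophages are known to enter the vesicle less readily and assemble in the tissue around it. Nobody has established how large the undercount is. A dose that draws cells to the ear could look inactive, and you would set your threshold too high.

Take Thursday, because at 3 dpf the interior count is a workable measure of recruitment. Should you be forced onto Friday, count a surrounding band as well. Establish its width beforehand by finding how far from the wall infected larvae have a higher macrophage density than buffer controls. Use that width for every dose, add the band to the interior count, and subtract the buffer mean.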